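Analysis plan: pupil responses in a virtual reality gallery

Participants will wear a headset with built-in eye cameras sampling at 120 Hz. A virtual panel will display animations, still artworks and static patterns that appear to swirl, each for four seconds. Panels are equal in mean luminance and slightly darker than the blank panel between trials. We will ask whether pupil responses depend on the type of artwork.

Because the panels are luminance-matched, responses may become category-specific within 350-500 ms. Excluding the first second as light reflex could remove a transient constriction to the swirling patterns and leave its recovery to be misread as dilation.

The primary outcome will therefore be mean baseline-corrected diameter over 0-4 s for all panels. We will also fit diameter = a + b × time over 400-650 ms and compare b within participants, with negative values indicating constriction. These timings rest on limited evidence, so we will verify them in headset pilot recordings before fixing the interval.

We will report full traces, means for 0-2 s and 2-4 s, and whether excluding the first second changes the conclusion. Plateaus will be checked for diameters near 8 mm.

Each swirling pattern will have a non-illusory counterpart matched in luminance, colour, shapes, contrast and spatial frequency. Motion ratings collected afterwards will let us compare observers who experienced the same panel differently, provided their gaze stability is similar. We will attribute early differences to perception only if these controls support it.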